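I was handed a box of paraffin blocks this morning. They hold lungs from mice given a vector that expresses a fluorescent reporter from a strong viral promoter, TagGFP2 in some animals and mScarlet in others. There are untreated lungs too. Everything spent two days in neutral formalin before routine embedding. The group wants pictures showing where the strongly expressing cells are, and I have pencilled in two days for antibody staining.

Before I order antibodies, do I need them? Processing can dim a reporter considerably, but these cells should be packed with protein, so even a fraction could stand out. Both reporters can remain visible in lung after this treatment. If I start with heat retrieval, I may destroy what is left and spend two days on something I could have seen in an hour. I will look first.

I need 5 μm sections, including an untreated lung, with adjacent sections put aside. I will warm the slides at about 60°C just until the wax melts, then clear them in two 3-minute xylene changes. Next come 95% ethanol, 75% ethanol and distilled water, about 3 minutes each. Then I will mount in aqueous antifade with DAPI, without retrieval, blocking or antibodies.

At the widefield microscope, I will find the airways by DAPI and promptly photograph the reporter, using FITC filters for TagGFP2 and red filters for mScarlet. The brightest cells should sit just below saturation, and the untreated lung gets identical settings. I will believe signal that follows cell outlines and clearly exceeds the same structures in the control. Anything glowing both green and red is probably autofluorescence.

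What if I see nothing convincing? That would not prove expression is absent, so I would immunostain a spare section. I would do the same if anyone wants dim cells counted.

I should not promise success. The evidence is qualitative, labs report mixed results with other reporters and tissues, and even abundant protein can go dark. To check our processing, I will compare native signal with an immunostained neighbouring section from a known expressing lung. Matching patterns would support my pictures, while many extra stained cells would mean I am undercounting.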